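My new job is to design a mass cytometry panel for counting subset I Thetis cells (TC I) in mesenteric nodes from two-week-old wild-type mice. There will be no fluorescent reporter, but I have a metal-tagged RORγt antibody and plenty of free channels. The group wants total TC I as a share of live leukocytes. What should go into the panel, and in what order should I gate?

My instinct is to start from RORγt, but that assumes every TC I will show it. With Rorc-Venus, roughly 40–50% of TC I in these same nodes at this age are negative, and most of those escape RORγt-Cre fate mapping as well. TC I also carry less RORγt protein than the other subsets. The size of the loss with antibody staining isn't established, so I can't borrow the reporter's percentage.

I need a definition that stands without RORγt. I'll take live, single, CD45-positive events and remove those positive for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C. Siglec-F-high events go too. From the remainder I'll keep MHC class II-high cells that express NCAM1, which tells TC I apart from conventional dendritic cells.

On one stained sample, I'll tally that gate twice, once demanding RORγt and once ignoring it. The gap is the number of candidate TC I that the antibody requirement would cost me.

I'll order the NCAM1 conjugate and give the group the whole gate, broken down by RORγt status.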